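How quiet is a gene that has been switched off? In engineered E. coli, promoters read by T7 polymerase keep working even when extra repressor makes no further difference, possibly because polymerase gets in just after DNA is copied. Models that ignore this overstate repression. The floor of any switch has to be measured under the conditions of use.

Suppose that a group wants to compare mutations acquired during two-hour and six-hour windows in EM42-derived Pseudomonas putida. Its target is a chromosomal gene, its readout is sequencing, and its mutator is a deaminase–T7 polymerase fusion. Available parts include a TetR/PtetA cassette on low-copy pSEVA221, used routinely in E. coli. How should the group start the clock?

Adding inducer starts a clock only if little happens beforehand. Like the modellers, the group would be assuming a floor, here one borrowed from another species. Earlier mutations would be counted inside both windows, making them look misleadingly alike.

The trouble can exceed an ordinary leak, so a small correction won't do. In this lineage the cassette can be almost fully active without inducer, and nobody knows why. The evidence is narrow, and other laboratories' Tet switches, some with the same name, do work in the species.

Before choosing, put GFP into the exact cassette and backbone. Measure both hosts by cytometry at zero, one and two hours, with and without 0.5 µM anhydrotetracycline, subtracting empty-vector medians. If untreated cells are bright and the induction ratio is near one, replace or retune the regulator, and repeat the test before installing the mutator.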